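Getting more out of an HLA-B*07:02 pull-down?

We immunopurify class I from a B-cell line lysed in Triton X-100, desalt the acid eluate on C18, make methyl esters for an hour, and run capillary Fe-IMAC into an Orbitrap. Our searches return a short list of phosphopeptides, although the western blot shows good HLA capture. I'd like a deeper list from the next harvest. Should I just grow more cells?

**Top answer**

Short lists can arise after a good pull-down because peptides get lost or fail to ionize. C18 can cause both problems: hydrophilic peptides run through, while Triton and polymers elute with the remainder and suppress their signal. Before scaling up, switch to hydrophilic interaction (HILIC) cleanup.

**At harvest,** supplement the lysis buffer with 100 U/mL Benzonase and 2 mM MgCl₂ so DNA cannot clog the IMAC capillary. Leave out EDTA, which starves the enzyme of magnesium. Spike the eluate with phosphopeptide standards for recovery and esterification checks, then dry it.

**Build the tip** from a glass fiber plug and 10 µL polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å), centrifuging at 350 × g. Make solvent A, which is 20 mM ammonium formate (pH 3) in 90% acetonitrile. Pass through 100 µL portions of 0.5% formic acid, A, 200 mM ammonium formate, and water, then A twice.

**Bind the peptides** after dissolving them in 10 µL of 200 mM ammonium formate and diluting with 90 µL acetonitrile. Wash with 100 µL A. Recover them with two 100 µL portions of 50% acetonitrile/0.2% acetic acid, avoiding unbuffered formic acid because it dislodges proteins. Inspect a little by LC-MS for polymer ladders, β2-microglobulin, and peptide signal before deciding how much to enrich.

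**Shorten your esterification,** since an hour encourages side products. Evaporate the eluate, then evaporate from methanol twice. Working in a fume hood, do two 15-minute treatments with 80 µL anhydrous 3 M methanolic HCl, drying after each.

**Enrich on Fe-NTA,** loading at 0.5 µL/min in 50 µL of equal parts methanol, acetonitrile, and 0.01% acetic acid. Keep +14.0157 Da on Asp, Glu, and C-termini in your search.

Apparent recovery is signal after cleanup divided by signal before, and can top 100% as suppression lifts. Support for HILIC is still limited, and C18 with trifluoroacetic acid might come closer, so divide one harvest and compare.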